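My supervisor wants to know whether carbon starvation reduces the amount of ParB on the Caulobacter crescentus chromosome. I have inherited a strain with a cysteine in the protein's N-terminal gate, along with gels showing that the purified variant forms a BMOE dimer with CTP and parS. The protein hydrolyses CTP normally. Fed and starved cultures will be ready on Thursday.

A dimer would tell me about gate closure, and loaded ParB need not stay closed. In Bacillus subtilis, the equivalent cross-link is barely detectable despite full loading, apparently because many gates are open. Blocking hydrolysis with E78Q produces closure largely without parS, so I cannot rely on that fix. Caulobacter needs its own test, but I can measure association directly regardless. I will keep native ParB, run anti-ParB ChIP-qPCR on both cultures, and compare recovery relative to input at parS, its flanks and a distant locus. Imaging the fraction in foci will provide a check.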